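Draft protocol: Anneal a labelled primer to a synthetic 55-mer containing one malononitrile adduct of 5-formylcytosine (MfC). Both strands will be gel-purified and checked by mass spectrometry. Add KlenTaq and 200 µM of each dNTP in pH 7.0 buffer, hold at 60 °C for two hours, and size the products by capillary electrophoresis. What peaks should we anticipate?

Comments: Short synthesis impurities could give extra peaks, but the purification and mass check cover that.

The draft does leave two nucleotides contesting one unnatural position. Wherever that happens, the faster one to enter may be the slower one to extend, leaving incomplete copies.

KlenTaq inserts A about 1.7 times as efficiently as G here, so roughly 60% of insertions will be A. I suspect that you will see short peaks near the adduct and underestimate the attainable read-through.

Although MfC reads as T, its pairing with A is what stalls the related Thermo Sequenase at this pH, and shifting towards G helps. Whether KlenTaq benefits equally needs checking:

1. Run the drafted mix beside one containing 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP.
2. Compare stalled and full-length peak areas. If A is responsible, the stalled share should shrink.
3. If it does, adopt the new mix, lowering dATP further only while no new stops appear.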